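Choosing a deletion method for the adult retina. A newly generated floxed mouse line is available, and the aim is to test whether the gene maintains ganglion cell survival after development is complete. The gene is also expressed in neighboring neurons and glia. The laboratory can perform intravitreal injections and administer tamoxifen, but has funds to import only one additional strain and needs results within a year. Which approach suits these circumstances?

Intravitreal AAV2-Cre with a ganglion cell-selective promoter, such as mouse Sncg, fits best. It gives adult deletion without Cre crosses, whereas ubiquitous or synapsin promoters also hit neighboring cells.

Since the line is new, first confirm that uninjected fl/fl mice match wild types in retinal target protein and ganglion cell counts. LoxP insertions alone can sometimes impair a gene throughout development, even with normal qPCR.

Inject adult fl/fl mice with 1 to 1.5 µl containing roughly a billion vector genomes, giving the other eye a matched reporter-only virus. Include Cre-injected wild types to control for toxicity. Confirm deletion at three to four weeks, then count RBPMS-positive cells in flat mounts at about four, eight and sixteen weeks. Spend the import on Ai14 to pilot dose and specificity, since even trace Cre can recombine other cells.

A ganglion cell-selective CreER line with tamoxifen is better if viral coverage proves too patchy, but importing it and breeding two generations would consume most of the year.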